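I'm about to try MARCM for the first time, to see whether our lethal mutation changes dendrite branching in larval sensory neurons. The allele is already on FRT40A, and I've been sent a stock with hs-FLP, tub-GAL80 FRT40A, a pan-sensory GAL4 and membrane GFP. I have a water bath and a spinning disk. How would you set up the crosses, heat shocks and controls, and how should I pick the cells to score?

Cross about 40 virgins from the MARCM stock to 15 to 20 mutant FRT40A males, with a parallel cross to plain FRT40A, ideally your allele's parent chromosome. Using MARCM females gives every larva hs-FLP if it's on the X. Confirm that your gene is on 2L, and use a fluorescent balancer so you can discard larvae lacking the mutant chromosome.

Heat shock embryos, because these neurons are born early. After two days in cages, collect on yeasted juice plates for two hours at 25C and age them another three hours. Seal the plates with Parafilm and submerge them at 38C for an hour. Unseal, rear at 25C, and screen third instars about four days later. Expect only a minority to have useful clones, so start with a few hundred. If clones are scarce, try two shocks of 30 and 45 minutes, half an hour apart, or shift the timing by an hour. If many embryos die, drop to 37C. SOP-FLP is a good alternative if yield stays poor.

Run the control cross first to learn the timing, and include an unshocked plate to check background labeling. Widespread GFP suggests that GAL80 has been lost. If you find a phenotype, confirm it by rescue or a second allele, since everything distal to the FRT becomes homozygous too.

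Choose one identified neuron beforehand. Class IV ddaC is good for complex branching, while class I ddaE is much quicker to trace. Take every isolated clone of that cell in segments A2 to A6, identifying it by cell body position as well as shape so you don't reject abnormal ones. Aim for 15 to 20 per genotype from at least ten stage-matched larvae.

Image live in glycerol or halocarbon oil at 20x, with spacers under the coverslip, since squashing makes dendrites bead. Score total length, branch points and Sholl profiles blind in Fiji's SNT. Normal-looking clones don't exclude a role, because inherited wild-type protein can persist.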